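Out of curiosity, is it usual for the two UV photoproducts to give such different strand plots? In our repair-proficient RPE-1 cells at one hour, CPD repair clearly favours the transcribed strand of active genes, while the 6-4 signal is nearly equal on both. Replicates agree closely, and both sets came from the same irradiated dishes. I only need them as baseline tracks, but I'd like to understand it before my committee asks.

Yes, that is the expected pattern, and it reflects how easily each lesion is recognised.

A 6-4 photoproduct distorts the helix strongly, so global genome repair, through DDB2 and XPC, finds it quickly on either strand. Most are gone within a few hours. They do block RNA polymerase II, but global repair usually gets there first, so transcription-coupled repair adds little.

A CPD distorts the helix much less, and global removal takes a day or more. Stalled polymerase is a much better detector, and because it stalls only at lesions in its template, early CPD repair favours the transcribed strand. That bias generally fades later as the strand is cleared.

If your committee asks how we know, the mutants make the case. In XPC-deficient cells, which lack global repair, both photoproducts show a strong transcribed-strand preference, whereas CSB-deficient cells lose the CPD preference. It is also worth remembering that separately normalised tracks show where repair occurs, so their heights don't tell you which lesion is removed faster.

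Your tracks sound fine to use as baselines. Show them side by side, since the nearly symmetric 6-4 signal from the same dishes is good evidence against a general strand bias in your processing.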